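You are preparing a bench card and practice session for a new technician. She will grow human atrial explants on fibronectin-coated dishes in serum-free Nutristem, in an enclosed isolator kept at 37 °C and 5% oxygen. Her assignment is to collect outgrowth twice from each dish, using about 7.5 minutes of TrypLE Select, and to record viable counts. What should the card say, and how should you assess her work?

**Question 1. What belongs on the card between the first and second collections?**

The card must tell her to recoat the dish. In this system, harvesting and simply refeeding gives a normal first yield followed by a severe fall, whereas reapplying fibronectin gives a robust second harvest. Write out these steps:

1. Collect the first outgrowth, keeping the explants for further culture.
2. Straight afterwards, cover the culture surface with 10 µg/mL fibronectin in saline.
3. Leave it for 30 minutes.
4. Replace the solution with complete serum-free medium.
5. Continue culturing the explants, then collect and count the new outgrowth.

She should do this by default, however well the first outgrowth attached. The enzyme probably removes the coating along with the cells, and the medium does not replace it, although some other feature of isolator culture could be weakening adhesion. Fresh fibronectin makes sense either way.

**Question 2. Suppose she only refeeds a practice dish, later sees clumps and bare plastic, and asks to throw it away. What should you teach her?**

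Teach her to suspect poor adhesion before deciding that the tissue is exhausted. Cells can continue to emerge, then appear to lose their grip and move back into the explant. An empty surface therefore does not show that the fragments have stopped releasing cells. Have her keep the tissue, recoat as above and continue the culture.

**Question 3. Should you judge her competence by whether her second count matches her first?**

No. The size of the gain from recoating is not established, so matching counts would be an unfounded standard. Nor should you blame her pipetting for a collapse if her instructions said only to refeed, since that procedure fails in this system. Put the recoat on the card before she starts, and watch her carry it out right after her first collection.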